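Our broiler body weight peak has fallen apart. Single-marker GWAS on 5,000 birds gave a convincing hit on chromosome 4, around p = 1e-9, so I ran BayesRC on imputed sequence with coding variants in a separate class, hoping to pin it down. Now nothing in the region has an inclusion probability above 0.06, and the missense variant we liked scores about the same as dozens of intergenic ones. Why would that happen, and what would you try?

Most likely the peak is still there, and BayesRC is sharing it among variants in tight linkage disequilibrium. GWAS gives each correlated variant full credit, whereas BayesRC makes them compete, so fifty equivalent variants might get 0.02 each.

The quickest check is to sum inclusion probabilities across the region and calculate r² with the lead SNP. Better still, use the saved samples to get the variance explained by 250 kb windows, since tiny effects can inflate the sum. Then consider these causes in order.

1. The variants are indistinguishable. Expect a sum near or above one, high r² and a window that stands out. Run SuSiE on the unpruned region, accounting for relatedness, and report the 95% credible set.

2. The coding class adds little information. If its estimated mixture proportions resemble those of the other class, your missense variant gets no advantage. Try separating predicted damaging variants from synonymous ones and adding regulatory annotation such as ChickenGTEx, defining classes genome-wide.

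3. The chains are mixing poorly. If different seeds favour different variants, run at least five longer chains, around 100,000 iterations, and compare window totals.

4. Imputation has blurred or lost the causal variant. Check regional imputation quality and what your filters removed. If the missense variant is poorly imputed, genotype it directly.

5. Family structure inflated the original hit. Suspect this if the window explains almost nothing and the GWAS lacked a genomic relationship matrix. Rerun with one, plus sex and hatch.

Also fit the missense genotype as a GWAS covariate. If the peak survives, that variant cannot be the whole explanation. If it vanishes, the variant remains a candidate along with its close proxies.

If dozens of variants have r² near one, more computing won't separate them. You'll need recombinant birds, another line with different haplotypes, or functional evidence. For selection, a validated marker tagging the haplotype is already enough.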